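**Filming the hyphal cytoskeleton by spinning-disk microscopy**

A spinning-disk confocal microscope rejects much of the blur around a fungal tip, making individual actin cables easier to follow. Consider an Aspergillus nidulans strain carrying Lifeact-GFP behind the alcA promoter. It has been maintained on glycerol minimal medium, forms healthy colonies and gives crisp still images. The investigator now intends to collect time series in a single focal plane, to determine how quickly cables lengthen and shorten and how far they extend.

The most consequential choice is the carbon source. Glycerol merely derepresses alcA, yet it yields enough Lifeact to stabilize cables, slowing elongation about sixfold and roughly tripling length. Better optics cannot undo this change in the cell, and colony size does not reveal it.

Grow the hyphae overnight at 28°C in minimal medium containing **2% threonine and 0.01% glucose**, and image them in that medium. The inducer and the trace of repressor together give less expression than glycerol, largely restoring turnover. Dispense the glucose carefully, since 0.1% nearly abolishes the signal and omitting it produces swollen tips.

Collect frames every 100–200 ms for 30–60 s. For cables remaining in focus, divide length change by elapsed time, separately for growth and shrinkage, and note the length just before disassembly. Expect roughly 0.4–0.6 µm/s and 2–5 µm.

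The recipe has limited support, all from wide-field imaging, and slight stabilization may persist. On a confocal instrument, test several glucose levels near 0.01% and adopt the dimmest that permits tracking.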